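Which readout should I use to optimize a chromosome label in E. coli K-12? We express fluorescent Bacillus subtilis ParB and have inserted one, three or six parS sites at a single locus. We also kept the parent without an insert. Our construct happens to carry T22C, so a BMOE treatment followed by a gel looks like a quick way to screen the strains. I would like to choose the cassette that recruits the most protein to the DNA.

Choose the cassette by ChIP and confirm it by microscopy. The gel could lead you to discard a design that recruits very well.

BMOE captures T22C when the N-terminal gate is shut. ParB closes to load, but it need not stay closed while it remains localized. In its native host, the hydrolysis-proficient protein forms bright foci while its T22C dimer is barely above background, presumably because hydrolysis outpaces closure. That evidence does not establish what happens in E. coli, but it gives you no reason to trust the band as a recruitment scale.

Resist adding E78Q or E111Q to strengthen the band. Those proteins close largely without parS and spread differently, so you would get a convincing signal that answers another question.

Here is what I would do.

1. Express hydrolysis-proficient ParB at matched levels in all four strains.
2. Fix, shear and immunoprecipitate, keeping some input. Use anti-ParB serum if you can. Tags can reduce enrichment, so keep the fusion identical throughout.
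3. Run qPCR immediately beside the cassette, farther along both flanks and at a remote locus. Choose unique sequences shared by all strains. Divide recovered DNA by dilution-corrected input, and use the parent without an insert as the baseline.
4. To rank total recruitment, sequence the precipitates, preferably with a spike-in. Subtract background and add up the signal over the whole enriched region, taking its limits from the profiles. Peak height alone would penalize a cassette whose protein spreads farther.
5. Measure the fraction of each cell's fluorescence that lies in foci, and see whether it supports the same order.

You will obtain relative occupancy, and you should not assume that six sites recruit twice as much as three. To learn whether cross-linking responds at all in your host, compare the six-site strain with the parent first, using E279C as a chemistry control.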